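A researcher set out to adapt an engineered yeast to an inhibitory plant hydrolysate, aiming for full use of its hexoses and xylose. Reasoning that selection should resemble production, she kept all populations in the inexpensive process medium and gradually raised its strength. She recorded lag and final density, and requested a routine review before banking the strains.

Selection can hardly improve a phase that cultures never enter. Xylose comes last, so populations that stall in inexpensive medium may gain tolerance while leaving it untouched. Unless sugar measurements show it disappearing, she should grow most populations to high density with 10 g/L yeast extract. Each passage should start at OD600 0.1 or less, because large inocula mask sensitivity. Some enriched populations later use xylose with just urea and minerals, so she should bank isolates only after screening for xylose depletion and biomass in concentrated process medium. The supporting evidence is sparse, and her remaining unenriched populations provide a check.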